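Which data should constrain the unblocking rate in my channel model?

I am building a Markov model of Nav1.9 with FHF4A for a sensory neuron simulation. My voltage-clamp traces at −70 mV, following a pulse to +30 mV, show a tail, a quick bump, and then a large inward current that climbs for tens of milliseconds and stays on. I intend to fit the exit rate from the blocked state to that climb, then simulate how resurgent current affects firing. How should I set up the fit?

Fit unblocking to the quick bump. Nav1.9 resurgent current peaks around 2 ms and decays with a time constant near 8 ms at −70 mV at room temperature. The climb occurs without FHFs and is probably window current, so fitting it would make unblocking far too slow. Use FHF-free recordings to choose an interval after most of the tail and before the climb. Fit the leak-subtracted current there without subtracting the plateau, which would understate resurgence. Model the plateau separately, checking it against activation × availability × driving force measured with FHF4A.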